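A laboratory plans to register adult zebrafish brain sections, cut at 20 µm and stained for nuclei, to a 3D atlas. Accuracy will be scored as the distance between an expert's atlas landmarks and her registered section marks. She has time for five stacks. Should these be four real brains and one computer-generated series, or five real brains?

The score is named after one step but collects the effects of two. Any such total overstates its namesake, most severely when the other contributor is large. Enzymologists meet this when they measure Sirt4's conversion of a peptide by the breakdown of its cofactor: one peptide also provokes breakdown without being converted, so only a direct product measurement gives the true activity.

Here the extra contribution comes from the expert choosing the wrong spot or section. In mouse hindbrain, limited evidence puts such error at several times the algorithm's. That is only a suspicion for zebrafish, but a fifth real brain cannot test it, and repeated marking would miss her consistent mistakes. Sound registration might be judged inadequate.

Choose the first design. Reslice the atlas to match the real series, change its contrast, and apply recorded shifts, rotations and realistic warps. Run the algorithm unchanged, and let her mark about 20 landmarks blind, selecting sections herself. Using the known mapping, report her error, the algorithm's and their combination beside the four real scores.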